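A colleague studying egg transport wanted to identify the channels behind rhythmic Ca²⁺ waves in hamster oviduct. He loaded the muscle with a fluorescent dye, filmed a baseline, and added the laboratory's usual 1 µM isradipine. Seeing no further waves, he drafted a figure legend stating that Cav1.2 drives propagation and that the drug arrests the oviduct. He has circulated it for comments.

The legend should say only that detectable waves are isradipine-sensitive. Isradipine also inhibits Cav1.3 and can reach T-type channels. Simply swapping drugs would not settle matters, since relatively resistant Cav1.3 could keep waves going. In mouse renal pelvis, nicardipine and isradipine can yield opposite verdicts at this very concentration. The reason is unconfirmed, and he must check whether oviduct behaves similarly.

The essential revision is to test both compounds side by side with TTA-A2, a selective T-type blocker, and a vehicle time control. Each should cover 1 nM to 10 µM in log steps, with ten minutes of settling and five of recording. He should compare wave frequency, amplitude and distance using one average per hamster, and measure wall motion before claiming arrest.

Shared submicromolar inhibition by the dihydropyridines would favour an L-type requirement. Disagreement would leave Cav1.3 and T-type block open, and sensitivity to TTA-A2 would indicate a T-type role without revealing where isradipine acts. Naming Cav1.2 would require targeted deletion or a dihydropyridine-insensitive mutant.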